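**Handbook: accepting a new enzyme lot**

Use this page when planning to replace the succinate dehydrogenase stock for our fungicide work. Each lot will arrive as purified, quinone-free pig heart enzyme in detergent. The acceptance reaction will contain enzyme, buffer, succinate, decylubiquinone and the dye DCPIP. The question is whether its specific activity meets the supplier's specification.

A hurried bixafen potency figure can hide a dependence on added decylubiquinone, as it does in freeze-thawed HEK293 cells. Lot acceptance involves no fungicide, and this enzyme has no quinone of its own.

1. Add decylubiquinone at the supplier's stated concentration, because the enzyme needs an electron acceptor.
2. Record the initial slope at 600 nm and subtract a malonate-blocked blank to remove background dye reduction.
3. Convert to activity per milligram so that lots are comparable, and accept any lot that meets the specification.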